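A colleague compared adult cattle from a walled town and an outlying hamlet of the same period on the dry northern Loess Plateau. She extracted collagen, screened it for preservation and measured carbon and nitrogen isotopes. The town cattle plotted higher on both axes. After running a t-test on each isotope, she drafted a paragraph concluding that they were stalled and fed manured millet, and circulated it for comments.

Collagen values like these arise from the mixture of plants an animal ate over years, weeds included. C4 weeds raise δ13C just as millet does, and they can raise δ15N too. Their natural lead over coexisting C3 herbs is around 2.3‰ in this region, or roughly 1–5‰ according to species. Her nitrogen test therefore uses the wrong expectation, because it assumes that unmanaged herds would differ by zero.

She should convert δ13C into a C4 fraction for each herd, multiply the town-minus-hamlet difference by the wild offset, and deduct that from the nitrogen gap. A 60-point difference in C4 intake would remove about 1.4‰. She should then test what remains, propagating errors in the offset, intakes and means. Only a clear excess points towards manuring, and dry pasture, dung or physiology could also produce one.

The offset rests on limited modern leaf data and is not found consistently. I would ask her to check it against the slope of δ15N on C4 fraction in contemporary wild herbivores.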